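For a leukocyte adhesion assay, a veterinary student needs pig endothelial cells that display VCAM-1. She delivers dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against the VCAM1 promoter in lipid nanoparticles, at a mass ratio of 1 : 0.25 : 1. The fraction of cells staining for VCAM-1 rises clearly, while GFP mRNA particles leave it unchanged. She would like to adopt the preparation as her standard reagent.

**Question 1. What has she learned about her guide?**

She cannot yet say whether it is active. Too much MPH can drive transcription even when no guide directs it to the promoter, so a useless guide could give the same staining. One unproven explanation is that leftover activator acts freely once the MS2 loops are occupied. Her GFP particles test the effect of delivery, but they say nothing about MPH.

**Question 2. MPH is already her smallest component. Is it low enough?**

It may well be far too high. The suggested starting point is 0.8 parts dCas9-VP64 to 0.00625 parts MPH to 1 part guide by mass, and she is using 40 times that amount of MPH per unit of guide. For a total RNA mass T, the respective amounts are 0.443T, 0.0035T and 0.554T. A sensible first dose for 100,000 cells is 80 ng, 0.6 ng and 100 ng. Support for these figures is narrow and comes from other cells, so she must check them in her endothelium.

**Question 3. How should she arrive at a reagent she can trust?**

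She should make a separate particle for each RNA, since using less of her existing blend cannot alter its ratio. With dCas9-VP64 held at 80 ng and guide at 100 ng, she can add 100, 25, 6, 2, 0.6, 0.3, 0.1 or 0 ng of MPH. Each level needs both a targeting guide, ideally one already validated, and a scrambled MS2-loop guide.

She then calculates the targeting percentage positive minus the scrambled percentage positive. The right dose is the smallest that gives almost the largest difference and leaves scrambled cultures close to untreated ones.

Finally, she co-encapsulates at that ratio, varies the total dose and checks the scrambled version again. Rising background calls for less MPH and an MPH-only test. A new promoter, cell type or lipid mixture calls for a fresh titration.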